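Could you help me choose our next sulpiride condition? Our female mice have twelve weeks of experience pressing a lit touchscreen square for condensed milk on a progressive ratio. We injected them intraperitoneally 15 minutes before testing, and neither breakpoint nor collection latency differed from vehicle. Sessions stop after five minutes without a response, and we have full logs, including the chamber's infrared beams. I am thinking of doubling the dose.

Your logs come from two kinds of behaviour. Touching the square and fetching milk are rehearsed, cued actions, whereas beam breaks also capture spontaneous wandering. Marginal dopamine blockade can reduce the wandering while leaving the routine intact, so your mice may already be affected.

Before changing the dose, divide each beam's count by that session's duration. Compare each mouse's front and rear rates separately with her own vehicle sessions from this experiment. I would predict lower activity despite the steady latencies, possibly by a quarter or so.

If rates have fallen, treat the dose as active and pilot it with a delay of about 40 minutes, alongside fresh vehicle sessions. Sulpiride enters the brain poorly, and extra time may reveal a breakpoint effect. Should breakpoint then drop, a decline confined to the front suggests reduced engagement, while declines at the front, rear and magazine suggest general motor suppression.

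The evidence is limited and comes from males, so let your own rates decide. Lower activity alone won't prove that the drug reached the brain.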